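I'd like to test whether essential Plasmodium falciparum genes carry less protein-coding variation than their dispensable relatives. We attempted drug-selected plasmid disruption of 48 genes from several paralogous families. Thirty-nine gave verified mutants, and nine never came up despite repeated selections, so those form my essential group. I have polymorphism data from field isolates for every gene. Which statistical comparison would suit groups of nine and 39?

A comparison run today could mostly measure the difference between easy and difficult loci, then attribute it to essentiality. Construct and locus problems persist through repeated selections. If about a sixth of dispensable genes fail, you would expect eight failures among 48 with no essential genes at all. That fraction is poorly established, so check yours using known dispensable targets.

Fix the groups first. Relabel the nine "Undetermined (no integrants recovered)", and move any with a verified published knockout into the dispensable group. Do not settle the others with transposon predictions, which also miscall dispensable genes.

For those remaining, induce DiCre excision, verify it by PCR and by protein loss where detectable, and compare growth with mock-treated parasites for about four cycles. Only genes whose loss halts proliferation enter the essential group. Untested genes enter neither.

If enough qualify, compare variation with a permutation test that shuffles labels within families. If only one or two do, show their values and say that this set cannot answer your question.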